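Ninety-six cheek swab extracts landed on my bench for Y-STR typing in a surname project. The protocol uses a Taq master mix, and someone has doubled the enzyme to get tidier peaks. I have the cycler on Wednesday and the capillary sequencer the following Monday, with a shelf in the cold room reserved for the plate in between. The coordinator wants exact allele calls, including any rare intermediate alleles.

The five-day wait needs fixing. Tailing doesn't necessarily stop at one A, and at 4°C Taq can append a second base. At vulnerable loci I could see a peak one base too long at roughly a quarter of the true peak's height, and it could eventually take over. Doubled enzyme makes that likelier.

I'll bring the reactions to about 3 mM EDTA immediately after cycling to bind the magnesium, and use only enough Taq to clear untailed peaks. Since our mix's susceptibility is unknown, I'll borrow a few Wednesday injections as references for Monday's sizes.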